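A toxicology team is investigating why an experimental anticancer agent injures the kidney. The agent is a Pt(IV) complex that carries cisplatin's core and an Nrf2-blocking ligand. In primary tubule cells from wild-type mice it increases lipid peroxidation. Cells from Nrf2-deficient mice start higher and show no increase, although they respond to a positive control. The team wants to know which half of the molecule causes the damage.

Consider how the signal arises. Cells accumulate an amount of drug U and reduce a fraction f by time t. With S as the response per unit released, a rough approximation below the assay ceiling is:

signal − baseline = U × f(t) × S.

Blaming the ligand assumes that the deletion changed only S. Yet Nrf2 also controls reductants, so f could fall and produce the same flat result. Knowing the baseline and ceiling determines neither U nor f.

Both must therefore be measured in each genotype at several times. Total cellular platinum gives U. LC-MS estimates f as released ligand/(released ligand + intact complex). Lower f at equal U indicates impaired activation, while equal values of both support target dependence.

Free cisplatin removes f from the expression, so compare it, the ligand, their mixture, and the complex at matched doses against vehicle.

Glutathione cannot stand in for f, because protein cysteines may perform the reduction. Evidence differs between laboratories, so check these tubule cells by remeasuring U and f in wild-type cultures after buthionine sulfoximine.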